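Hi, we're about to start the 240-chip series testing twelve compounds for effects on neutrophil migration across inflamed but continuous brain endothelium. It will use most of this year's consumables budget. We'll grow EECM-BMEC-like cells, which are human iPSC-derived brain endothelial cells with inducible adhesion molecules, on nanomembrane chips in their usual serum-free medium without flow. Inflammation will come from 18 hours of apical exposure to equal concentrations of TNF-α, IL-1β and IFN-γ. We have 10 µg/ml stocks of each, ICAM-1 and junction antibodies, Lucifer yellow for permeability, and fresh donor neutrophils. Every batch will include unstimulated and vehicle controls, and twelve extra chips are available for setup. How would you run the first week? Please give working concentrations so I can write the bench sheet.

The customary choice would be 10 ng/ml of each cytokine, so consider what that would do on your chips. All three reach a single cell layer and stay for 18 hours, with no flow and no serum survival factors. TNF-α and IL-1β drive overlapping inflammatory signals, while IFN-γ amplifies both activation and TNF-dependent injury. The limited experimental data I can draw on suggest these cells are cytokine responsive, and ICAM-1 could plateau well below the dose that breaks the monolayer.

Neutrophils arriving next would then cross holes. Unstimulated controls would look healthy and vehicle controls would show strong migration, so you could spend the budget on the wrong process without noticing. Too little activation is less dangerous because those controls would expose it. Cytokine carryover onto neutrophils should be small after the normal medium exchange, and donor differences are handled within batches. Overdosing is the risk that remains, so I would spend week one titrating in the picogram range.

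On day one, seed all twelve chips, and grow them to your usual maturity, around day six. Then treat three each with vehicle, 10 pg/ml, 100 pg/ml or 1,000 pg/ml of each cytokine.

For the dilutions, add 2 µl of each stock to 1,994 µl of medium, giving 10 ng/ml each. Make three serial transfers of 100 µl into 900 µl to obtain your doses, and use them fresh.

After 18 hours, measure Lucifer yellow passage on every chip. Fix one per dose for ICAM-1 and junction staining, inspecting the whole membrane window for gaps. Rinse the other two, run your intended neutrophil assay, and stain them afterwards.

Choose the lowest dose that clearly raises ICAM-1 and migration while leaving junctions continuous and permeability near the vehicle value. I am fairly confident that 10 ng/ml is more than you need, but less sure where your window lies, with 10 to 100 pg/ml my best estimate. Put 0, 10, 100 and 1,000 pg/ml on the bench sheet, and hold the 240 chips until one dose passes.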